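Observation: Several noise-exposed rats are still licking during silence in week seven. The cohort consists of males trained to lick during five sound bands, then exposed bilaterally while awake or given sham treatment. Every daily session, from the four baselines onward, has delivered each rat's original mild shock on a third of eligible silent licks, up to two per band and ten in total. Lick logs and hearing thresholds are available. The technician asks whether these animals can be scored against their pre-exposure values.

Yes, use the ordinary baseline comparison. It becomes misleading when shock is withdrawn after exposure, because suppression weakens and even shams cross the cutoff. Here the same limited shock schedule ran throughout, so that cause is absent and no correction is needed.

1. Remove lick-free runs that begin with a sound trial. An idle rat would otherwise appear to be suppressing well.
2. Sort the remaining silent trials by the band that preceded them. For every rat, session and band, divide silent licks by the number of silent trials.
3. Take the upper limit of the four stable baseline sessions as the cutoff. Expect about one lick per trial.
4. Score a rat as having lasting tinnitus-like behavior if at least one band consistently exceeds the cutoff through weeks five to seven. Do not classify from the early weeks, when nearly all exposed rats are positive, or from a single day, since some remit and relapse.
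5. Confirm, as a routine check, that shams stayed within the cutoff.
6. Confirm that sound-trial licking has not changed. A general increase could point to thirst or activity.
7. Compare hearing thresholds in positive and negative exposed rats. Similar thresholds argue against hearing loss as the explanation for their different scores.
8. To show that negative rats can still express the behavior, test them three hours after salicylate at 350 mg/kg intraperitoneally, with a saline control, under your approved animal protocol. Silent licking should rise after salicylate and recover within five days.

If these checks pass, report the classifications as they stand and leave the settings alone for any further sessions. Use the term "tinnitus-like," because the task does not independently verify what a rat hears. Note also that an animal whose licking returned to baseline may have either recovered or relearned the task.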